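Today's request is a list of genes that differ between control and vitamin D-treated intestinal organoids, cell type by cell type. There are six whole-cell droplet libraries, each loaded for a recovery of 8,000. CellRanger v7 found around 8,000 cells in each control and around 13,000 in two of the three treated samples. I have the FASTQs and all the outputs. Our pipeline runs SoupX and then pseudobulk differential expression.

Those 5,000 extra calls stand out, especially as they occur only on the treated side. If they are mostly empty droplets, SoupX could overestimate contamination severalfold in those libraries. It would subtract real transcripts, and I might report the damage as a response to vitamin D. My gene list depends on fixing the calls first.

I'll look for a separate low mode in each histogram of log UMIs. If those two samples have one, I'll recount them with `--force-cells=9600`, a fifth above expectation. I want that mode smaller but still showing, as evidence that I've reached beyond the healthy cells. Otherwise I'll try about 11,000.

Each library then gets its own cutoff at the dip. I'll cluster before deleting anything, since a low-count group with its own markers could be real. The remaining low barcodes go, and I'll recluster and run `autoEstCont` with the untrimmed raw matrix as background.

The evidence for this approach comes from one tissue, so I'll check that neighbouring caps agree in organoids. After that come `adjustCounts` and the treatment comparison.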